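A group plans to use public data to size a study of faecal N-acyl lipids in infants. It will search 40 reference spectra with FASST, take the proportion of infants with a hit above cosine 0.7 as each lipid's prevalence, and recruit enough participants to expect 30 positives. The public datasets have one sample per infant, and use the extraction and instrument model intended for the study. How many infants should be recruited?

Repeated sampling of the same child would ordinarily be the first concern, but each infant appears only once.

The weaker link is that a quick screening score is being used as a measurement. When a screen works on condensed records, it can accept pairs that the complete records would rule out, probably because the mismatching details have been left behind. Any estimate built on its positives inherits the excess.

Here that estimate is prevalence, and overstating it makes the study too small. An apparent prevalence of 60% would call for 50 infants. If only 15% had a convincing match, the figure would be 200.

Recruitment therefore cannot be fixed until every FASST candidate has been rescored against its raw spectrum. The group should retrieve the scans by identifier, set aside those unavailable, and recompute each cosine with all peaks included, pairing within 0.02 Da. Hits above 0.7 with at least three matched ions are a reasonable starting set. Losses may differ among the 40 lipids, so each needs its own prevalence, calculated from the survivors. The planning figure is then 30 divided by the prevalence of the rarest lipid that the study must cover.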